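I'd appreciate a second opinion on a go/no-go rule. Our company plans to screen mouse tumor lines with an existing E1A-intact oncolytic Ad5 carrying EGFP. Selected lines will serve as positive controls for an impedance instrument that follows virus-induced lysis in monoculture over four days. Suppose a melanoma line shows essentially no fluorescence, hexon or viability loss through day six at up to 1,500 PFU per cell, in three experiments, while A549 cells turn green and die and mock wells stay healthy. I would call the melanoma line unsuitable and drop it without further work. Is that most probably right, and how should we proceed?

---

The decision depends on whether this line could give strong, repeatable lysis within four days despite the negative screen. An inactive stock is ruled out by the A549 response, and too little virus or time is implausible after three experiments reaching 1,500 PFU per cell and day six.

A549 is an imperfect reference, however, because it is human and highly permissive. Mouse cells often produce little infectious Ad5 even when the virus enters, and a reporter tied to late gene expression could stay dark in an infected cell. The melanoma line might therefore lack the CAR receptor, express viral genes poorly, or block a later step. These data cannot separate those explanations, but each leaves the line equally unhelpful as a positive control with this virus. Adding a receptor or changing the fiber might help, though that would mean developing a different system.

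The screen and the instrument also measure different things. Impedance can register rounding or loosened adhesion without death, but such a signal would not be the lysis the control is meant to demonstrate. A metabolic viability assay could understate some killing, yet extensive hidden lysis is unlikely when both EGFP and hexon are absent. Any immune-mediated benefit in an animal has no bearing on monoculture.

Dropping the line is very probably right, and no further work on it is warranted. Record it as unsuitable for this virus and assay under the tested conditions, continue the screen with A549 as the reference, and move lines showing clear, dose-dependent killing by day four onto the instrument.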